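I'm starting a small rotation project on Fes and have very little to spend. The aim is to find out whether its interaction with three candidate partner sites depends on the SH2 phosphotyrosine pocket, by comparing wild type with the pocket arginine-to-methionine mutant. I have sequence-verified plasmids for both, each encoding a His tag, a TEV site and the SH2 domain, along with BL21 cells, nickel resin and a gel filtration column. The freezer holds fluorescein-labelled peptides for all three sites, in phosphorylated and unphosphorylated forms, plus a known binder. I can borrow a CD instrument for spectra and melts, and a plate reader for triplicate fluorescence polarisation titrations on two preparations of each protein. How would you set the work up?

The comparison depends on the mutant having lost its phosphate contact while remaining otherwise like wild type. The main risk is that replacing a partly buried arginine destabilises the domain, so that lost binding really reflects unfolded or aggregated protein. Gel filtration, CD spectra and melts already address that. A somewhat lower melting temperature would be acceptable provided the mutant is monomeric and fully folded at the assay temperature. The substitution also leaves absorbance at 280 nm essentially unchanged, so concentrations will be comparable, and two preparations guard against one bad batch.

The peptides could mislead if fluorescein sticks to the protein, or if concentrated protein raises polarisation nonspecifically. Your unphosphorylated versions carry the same dye and should expose either effect. The known binder distinguishes an inactive wild-type preparation from candidates that simply do not bind. The His tag is common to both proteins, so it is unlikely to create a difference, and I see no reason to buy TEV protease. Weak sites may not reach saturation, but you can report those as limits on affinity.

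I would go ahead with what you have. Purify both proteins side by side by nickel and gel filtration into the same buffer, take the monomer peaks, and record the spectra and melts. Titrate each against a fixed, low nanomolar concentration of peptide, starting with the known binder and then running all three pairs in triplicate on both preparations. Where wild type prefers the phosphorylated peptide and the folded mutant binds it much more weakly, you can be fairly confident that the isolated domain recognises that site through its phosphotyrosine pocket.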